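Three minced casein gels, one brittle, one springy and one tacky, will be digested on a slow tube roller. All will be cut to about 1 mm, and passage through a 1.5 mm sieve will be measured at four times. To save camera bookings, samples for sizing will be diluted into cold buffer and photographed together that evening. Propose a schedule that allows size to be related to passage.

Model answer: The schedule assumes that size survives dilution and waiting. That may hold for a solid fragment, but a loose assembly of fragments exists only under particular conditions. Once those change, a later measurement cannot recover it.

The tacky gel is the likeliest to form such assemblies on the roller. Evening photographs could show three similarly fine samples even though one met the sieve as large lumps. Its passage would be overpredicted, and the missing information would be lost for good.

Casein is not certain to behave so. The warning comes from sticky pH 3 whey mince, which can remain on a sieve, probably through clumping, whereas equally fine pH 5 mince passes completely.

The camera should therefore be available during digestion. Prepare two tubes per gel, time and replicate, and stagger their starts so that none waits. Sieve one with a minimal, standard rinse. At the same digestion time, pour the other gently into a wide dish and photograph it undiluted, counting each clump as one object. Only after this should it be dispersed and photographed again. Pilot the sequence first. If the tacky gel's intact-to-dispersed diameter ratio exceeds one beyond replicate scatter, and exceeds that of the brittle gel, clumping is indicated, and its intact sizes should be used to explain passage.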